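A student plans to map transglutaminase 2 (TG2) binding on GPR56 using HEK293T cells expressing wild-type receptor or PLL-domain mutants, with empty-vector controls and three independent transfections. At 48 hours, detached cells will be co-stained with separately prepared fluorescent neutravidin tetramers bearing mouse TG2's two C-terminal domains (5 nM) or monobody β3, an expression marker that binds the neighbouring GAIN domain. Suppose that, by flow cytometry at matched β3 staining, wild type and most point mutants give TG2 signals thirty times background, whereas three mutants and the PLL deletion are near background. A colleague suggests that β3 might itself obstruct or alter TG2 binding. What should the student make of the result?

The student should conclude that TG2 binding requires the PLL domain, and that the three mutated residues are strong candidates for its binding site. Interference by β3 is not a credible explanation for this pattern.

If β3 seriously obstructed TG2, it would do so on the wild-type receptor too. Yet wild type and most mutants give thirty times background with β3 present, so the assay reports binding well under these conditions. All constructs carry the same GAIN domain and are compared at matched β3 staining, so any modest hindrance or enhancement should be shared. To produce the result, β3 would have to allow strong binding on most constructs but nearly abolish it on three that differ by single residues in another domain. Loss of a TG2-binding surface is much simpler, and it agrees with the deletion.

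Matched β3 staining also shows that the non-binders are present at the surface in comparable amounts. The student can keep the co-stain and map the three residues onto the PLL structure to outline the likely site.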